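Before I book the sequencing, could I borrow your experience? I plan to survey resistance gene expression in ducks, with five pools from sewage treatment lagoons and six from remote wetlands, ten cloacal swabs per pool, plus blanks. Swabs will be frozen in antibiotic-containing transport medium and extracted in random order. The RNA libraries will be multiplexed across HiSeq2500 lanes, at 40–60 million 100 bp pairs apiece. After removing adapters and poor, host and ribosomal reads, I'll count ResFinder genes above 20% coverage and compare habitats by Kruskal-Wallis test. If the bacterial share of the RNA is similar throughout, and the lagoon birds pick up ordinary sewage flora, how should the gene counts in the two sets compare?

I'll follow a swab through the process. It first meets antibiotics in the transport medium, which could induce resistance transcripts or favour resistant cells. That needs metabolically active bacteria, though, and prompt chilling and freezing leave little opportunity. Both habitats get the same medium, and induction cannot supply genes that the flora lacks. The medium, swabs and extraction reagents might carry stray resistance sequences, but these should appear in the blanks and across both sets. Thawing costs some RNA, again without favouring a habitat.

Next I wonder about depth, since more reads lift faint genes over 20% coverage. The spread is at most 1.5-fold, the bacterial share is similar, and gene detection rises less than proportionally with depth. That might move a few borderline genes, but it would also have to track habitat to imitate a difference. Subsampling to equal depth would confirm this cheaply.

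Finally, multiplexing can misassign reads, and two or three reads can cover a fifth of a short gene. The HiSeq2500's unpatterned flow cell keeps this low, and leakage would slightly narrow any real gap.

I therefore expect the lagoon pools to show more distinct expressed resistance genes, because sewage flora brings a broad repertoire, including beta-lactam, aminoglycoside, sulfonamide, macrolide and tetracycline resistance. The remote pools should have a smaller but nonzero set. Complete separation of five pools from six would give p of about 0.006, so there is room for slight overlap. I would book the sequencing.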